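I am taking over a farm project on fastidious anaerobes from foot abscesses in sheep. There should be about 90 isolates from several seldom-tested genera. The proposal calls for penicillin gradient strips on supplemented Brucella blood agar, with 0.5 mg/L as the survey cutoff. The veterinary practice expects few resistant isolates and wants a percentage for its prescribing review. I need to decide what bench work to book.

The strips alone could give the practice false reassurance. Across mixed rare, fastidious anaerobes and *Capnocytophaga*, Liofilchem MTS/bioMérieux strips on this medium miss about half of the penicillin resistance found by agar dilution. I cannot assume the same gap in these sheep isolates, because it varies by genus and may differ between laboratories. It is a good reason to check, though, and a confidence interval would not reveal such a bias.

1. I will identify the isolates, run the strips and record the results by genus, treating the overall rate as a probable underestimate for now.
2. I will keep every strip-susceptible isolate for agar dilution. This matters most, since confirming only resistant ones could never expose a miss. The reference method is laborious, but manageable for a single survey.
3. I will make Brucella agar with 5% sheep blood, 5 mg/L hemin and 1 mg/L vitamin K, in a doubling penicillin series that spans the cutoff, plus drug-free plates.
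4. I will spot about 100,000 colony-forming units of each isolate and include reference strains.
5. I will incubate anaerobically at 35 °C and read at 48 hours, extending to 96 hours if the drug-free controls are poor. The lowest concentration that inhibits growth is the result, judged against the same cutoff as the strips.
6. I will add the isolates newly found resistant to those already resistant by strip, divide by all isolates tested, and state which method supplied each count.

If agar dilution became unavailable, a nitrocefin beta-lactamase test would be the first thing to try. A negative would not exclude resistance, so the rate would keep its warning label.

I am booking the media preparation and anaerobic incubator space now, and the prescribing review will use the rate obtained after retesting.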